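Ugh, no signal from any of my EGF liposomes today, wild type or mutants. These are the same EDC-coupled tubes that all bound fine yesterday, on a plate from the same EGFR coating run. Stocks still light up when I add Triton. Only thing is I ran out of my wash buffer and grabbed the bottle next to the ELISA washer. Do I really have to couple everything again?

No, almost certainly not. My bet is that the bottle by the ELISA washer contains Tween 20, usually at 0.05%, which is enough to permeabilize or dissolve bound liposomes and send their dye down the drain. That would explain why wild type and mutants all vanished together, whereas the amide bonds from EDC coupling won't fall apart overnight. Your stocks never met that buffer, and if their fluorescence jumps with Triton, they are still holding their dye.

Check the label or ask whoever made it. For a quick test, dilute some liposomes into the borrowed buffer and some into detergent-free buffer, read both over 10 to 15 minutes, then add Triton. Assuming your dye is self-quenched, a rise in the borrowed buffer with little further response to Triton gives you the answer.

Then make a fresh batch of your usual wash and repeat with the same tubes in fresh coated wells. Block with BSA without Tween, and wash by hand from a clean reservoir, since the washer lines will carry detergent too. Include a few wild type wells washed with the borrowed buffer if you want confirmation, and keep Triton away until the final lysis step.

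If the bottle turns out to be detergent-free, check whether it was water or a 10X concentrate, since the wrong salt concentration can disturb both dye retention and binding. If the proper wash doesn't restore the signal, read a little lysed stock in the assay plate to check the reader settings, then test the coating with an anti-EGFR antibody or labeled EGF, in case that plate dried out or was stored badly. I'd only recouple after those checks, and then only wild type to begin with.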